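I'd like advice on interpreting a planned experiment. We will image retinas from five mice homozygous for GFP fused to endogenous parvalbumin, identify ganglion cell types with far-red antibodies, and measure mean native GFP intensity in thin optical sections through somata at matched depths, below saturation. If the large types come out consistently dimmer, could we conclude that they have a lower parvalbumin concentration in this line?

Cell size is the usual objection, but mean intensity in a thin section within the soma doesn't simply scale with cell volume.

You are, though, comparing brightness between cell types, which can mislead when the signal depends on a probe binding equally well in each. For unknown reasons, large ganglion cells can look dim with one specific parvalbumin antibody and bright with another, so rankings from staining need an independent antibody.

That problem requires an antibody between the protein and the signal. Yours only identify the cell types, while the light you measure comes from a tag on the parvalbumin molecule itself. Unlike a Cre reporter, which runs from a separate promoter, the fusion is made along with the protein. So yes, dimmer large cells would support a lower concentration of tagged parvalbumin in this line. Subtract background, compare the types with mice as replicates, and proceed as planned.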